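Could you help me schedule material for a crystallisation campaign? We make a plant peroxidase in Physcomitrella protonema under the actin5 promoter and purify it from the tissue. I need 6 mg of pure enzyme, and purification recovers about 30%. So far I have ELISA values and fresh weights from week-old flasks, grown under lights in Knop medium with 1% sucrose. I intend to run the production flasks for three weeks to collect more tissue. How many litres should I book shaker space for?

You need 20 mg in the harvested tissue, but your current figures cannot give you the volume. A sucrose culture can look normal at one week and contain almost no product by the third. Multiplying your early ELISA value by a later biomass could leave you with nothing to crystallise. Settle the medium first.

1. Drop the sucrose. Use Knop medium with microelements and 1 g/L MES at pH 5.5, inoculate at about 100 mg dry weight per litre, and keep the lights on. Do not substitute 1% glucose, which can also cost most of the product without adding useful growth.
2. Run a pilot with and without 10 µM 1-naphthaleneacetic acid (NAA), using at least three flasks per condition. This auxin can raise product per gram severalfold. Both sugar and auxin induce caulonema, yet they move production in opposite directions, so let the ELISA decide.
3. Include an early NAA addition, such as day 3, and a later one, such as day 7. The best timing depends on how the culture is run.
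4. Measure biomass, nitrate and tissue peroxidase every few days through day 21. The evidence against sugar rests on one line making one protein. To check it for yours, carry sucrose flasks alongside the sugar-free ones to the end.
5. For each condition and date, multiply mg of enzyme per gram of fresh weight by grams harvested per litre. This accounts for any growth lost to auxin.
6. Choose the condition and day with the highest value. Untreated sugar-free flasks may still be improving in week three. Browning medium or exhausted nitrate should prompt an immediate assay, and extra nitrate may not stop a decline.

Then calculate litres needed = 6 mg ÷ (0.30 × peak yield in mg/L). Add a margin for the variation between flasks, and use the same vessels and fill volume for production.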